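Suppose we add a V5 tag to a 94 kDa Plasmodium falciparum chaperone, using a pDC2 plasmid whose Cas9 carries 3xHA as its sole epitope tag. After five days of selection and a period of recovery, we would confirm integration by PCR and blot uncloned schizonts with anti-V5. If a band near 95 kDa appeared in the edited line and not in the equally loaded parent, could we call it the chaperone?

Start from what puts signal in a lane. A protein must be present, and the antibody must bind it. The parent lane therefore shows whatever native material the antibody cross-reacts with. The edited lane shows that same background plus any introduced protein bearing the epitope:

Edited signal − parent signal = signal from introduced proteins that the antibody recognises.

This difference identifies the target whenever the target is the only such protein. It fails when an HA-tagged target is probed with anti-HA in a line made with Cas9-3xHA. That Cas9 can still be expressed after selection, and it adds bands at about 168 and 95 kDa to the right-hand side.

Here the antibody is anti-V5, and this Cas9 has no V5. However much of either Cas9 species the schizonts contain, its contribution is zero. The right-hand side reduces to the tagged chaperone, which makes the parent an adequate control.

Run the two lanes as planned, and assign the band found only in the edited line to the chaperone.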